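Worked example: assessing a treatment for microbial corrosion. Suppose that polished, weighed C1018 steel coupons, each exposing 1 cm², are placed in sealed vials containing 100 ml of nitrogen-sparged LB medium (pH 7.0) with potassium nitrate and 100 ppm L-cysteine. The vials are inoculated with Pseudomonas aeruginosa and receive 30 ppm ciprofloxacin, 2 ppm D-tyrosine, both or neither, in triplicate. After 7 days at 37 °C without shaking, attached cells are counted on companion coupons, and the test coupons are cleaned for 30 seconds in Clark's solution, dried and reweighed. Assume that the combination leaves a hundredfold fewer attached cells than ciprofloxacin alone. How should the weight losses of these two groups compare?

The combination coupons should lose less weight than those given ciprofloxacin alone, although by much less than a hundredfold.

Without oxygen, attached P. aeruginosa can drive corrosion by coupling iron oxidation to nitrate reduction, so a sparser biofilm removes less metal. Weight loss accumulates over the whole week and includes a small background, so it will not scale directly with the final cell count.

Could the solution itself corrode enough steel to confuse the comparison? Abiotic attack is slow in neutral, deoxygenated medium, and both groups share the medium, cysteine, ciprofloxacin and cleaning. They differ only by roughly 11 µM D-tyrosine, a negligible corrodent. The lower loss therefore reflects better biofilm control.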